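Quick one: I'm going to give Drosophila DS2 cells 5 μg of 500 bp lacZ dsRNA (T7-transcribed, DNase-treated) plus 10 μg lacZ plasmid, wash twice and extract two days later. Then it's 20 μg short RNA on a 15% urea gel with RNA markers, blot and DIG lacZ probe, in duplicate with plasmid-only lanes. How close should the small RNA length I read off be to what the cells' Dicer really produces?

If I ended up with the wrong length despite clean plasmid-only lanes, where would the error have entered? Those lanes never receive the dsRNA, so they cannot reveal fragments from the T7 preparation or from breakdown of material stuck to the cells. But abortive transcripts are mostly too short to hybridise well, and ordinary degradation gives a smear or ladder. To mislead me, either would have to form a tight band near 21 nucleotides that outshone the real product. After two days in cells that dice long dsRNA efficiently, that is unlikely.

The other thing both duplicates would share is a calibration error. RNA markers avoid the mobility mismatch of DNA markers, but end chemistry still matters. Dicer products carry a 5′ phosphate and run slightly faster than synthetic markers with a 5′ hydroxyl, by up to roughly one nucleotide. Base composition, the 2′-O-methyl group on mature fly siRNAs and a heavily loaded lane can add small shifts. These limit the precision, but should not move the band by several nucleotides, provided the markers bracket it and their positions are transferred accurately to the blot image. The DIG label is on the probe, so it cannot affect migration.

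I would expect a band at about 21 to 22 nucleotides, and I would trust the reading to within one or two nucleotides of the true Dicer-2 product, which is predominantly 21. The plan is sound for that purpose, although distinguishing 21 from 22 with confidence would take small RNA sequencing.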